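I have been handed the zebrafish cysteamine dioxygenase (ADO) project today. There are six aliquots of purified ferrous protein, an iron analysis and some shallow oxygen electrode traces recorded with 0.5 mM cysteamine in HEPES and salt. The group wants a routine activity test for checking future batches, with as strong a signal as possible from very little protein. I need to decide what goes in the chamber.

Keeping the old buffer is tempting, but it could be costing me most of the signal. Concentrated glycerol activates mouse ADO, by about sevenfold at 55% when cysteamine is well below KM. It probably helps the substrate grip the iron through its amine as well as its thiolate. That mechanism is indirect and the evidence covers only mouse, so I must test the fish protein before counting on anything.

First I will look up how much glycerol the aliquots contribute and deduct it. A 1 mL reaction at 55% by volume takes 688 µL of 80% glycerol, 40 µL of 0.5 M HEPES at pH 8 and 50 µL of 1 M NaCl. That leaves 222 µL for water, enzyme and substrate. A token 5% would tell me little, and I have no basis for exceeding 55%.

I will mix well, let it equilibrate with air at 25 °C and keep it gently aerated until I close the chamber, since oxygen enters thick solutions slowly. Enzyme goes in next, and fresh cysteamine goes in last.

I must skip my usual BSA. It inhibits the mouse enzyme, as do sucrose, PEG-200, taurine and glyceraldehyde. Any reductant or chelator gets its own test.

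For planning, I will use v = kcat[E][S]/(KM + [S]) with ferrous enzyme only. At low substrate, the half-life is 0.693/((kcat/KM)[E]). If my protein behaves like mouse ADO, 1 µM means around 20 minutes instead of two and a half hours.

The deciding experiment is a comparison of initial rates at 0, 40 and 55% glycerol with our 0.5 mM cysteamine, each with its own enzyme-free blank. Oxygen can disappear without making product, so I will also quantify hypotaurine by mass spectrometry. Glycerol changes ionization, which means diluting samples and calibrating each condition separately. Whichever percentage wins becomes fixed for all future batch checks.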